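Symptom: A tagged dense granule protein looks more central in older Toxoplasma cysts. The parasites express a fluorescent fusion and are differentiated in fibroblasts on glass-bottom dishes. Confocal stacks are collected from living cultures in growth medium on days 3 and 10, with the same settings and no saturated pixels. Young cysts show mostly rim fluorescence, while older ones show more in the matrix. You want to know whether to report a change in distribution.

Dismissing this as a staining artifact would discard a usable observation. That artifact arises when detergent, even 0.01% saponin, stays in the staining buffers and strips a membrane-associated protein such as GRA5 from mature cysts. These cysts were imaged alive in medium, so no detergent touched them, and permeabilization controls would add nothing.

Proceed with the usual analysis. Take each cyst at its widest plane, subtract background, and compare rim-to-interior intensity between ages across independent cultures. If the difference holds, report that the fusion's distribution changes with age.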